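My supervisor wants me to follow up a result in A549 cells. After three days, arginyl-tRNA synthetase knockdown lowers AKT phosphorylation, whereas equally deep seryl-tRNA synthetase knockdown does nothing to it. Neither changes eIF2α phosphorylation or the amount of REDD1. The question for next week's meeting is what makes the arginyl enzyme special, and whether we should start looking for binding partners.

Could it simply be the only knockdown that slows translation? Equal depletion doesn't guarantee equal output. Even short-lived REDD1 can't reassure me, since its level depends on degradation too, and both markers can miss a loss of around 70%.

So each knockdown needs its own day-three radiolabel incorporation measurement against non-targeting cells, with cycloheximide-blocked background subtracted. If I find a shortfall, I'll titrate cycloheximide, and separately lactimidomycin, to hold cells at that level for three days, refreshing daily. Then I'll compare phospho/total AKT. Binding partners become more interesting if neither drug mimics the knockdown.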